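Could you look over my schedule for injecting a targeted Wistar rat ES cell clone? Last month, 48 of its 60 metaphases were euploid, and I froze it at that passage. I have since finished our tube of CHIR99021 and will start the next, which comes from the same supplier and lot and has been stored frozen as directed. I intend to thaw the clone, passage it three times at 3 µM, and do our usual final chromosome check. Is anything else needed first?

Your schedule is fine as it stands. Extra testing is called for when CHIR99021 comes from a new source, because aneuploidy in rat ES cells can then double within a few passages despite similar stated purity and healthy growth. In that case you would first karyotype parallel cultures grown in each product. Your next tube shares its supplier and lot with the material behind your good karyotype, so there is no new source to qualify. Thaw and expand as planned, record the lot, and inject if the final karyotype meets your usual threshold.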